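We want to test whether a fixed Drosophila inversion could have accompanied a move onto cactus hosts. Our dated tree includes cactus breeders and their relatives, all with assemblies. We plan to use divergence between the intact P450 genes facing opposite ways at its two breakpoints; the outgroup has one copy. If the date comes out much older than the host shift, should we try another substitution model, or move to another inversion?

Neither, yet. You are comparing the timing of two events through a stand-in for one of them. Whenever a stand-in can arise before the event that it represents, events that really coincided can seem far apart.

Your stand-in is the birth of the second P450. If the gene duplicated in tandem long before the host shift, you would get an old date even for an inversion that arose during it, and would discard a good candidate. No substitution model repairs that.

An inversion breaking between tandem copies leaves one at each end in opposite orientations, just as staggered breaks do. One copy in the outgroup is compatible with either history, and such breaks are common enough that counting events won't choose for you.

Score the arrangement in every species and map it onto your tree. The inversion belongs between the carriers' last common ancestor and their split from the nearest noncarriers, so compare that interval with the host shift. Then look for adjacent P450s in close uninverted relatives, which would be strong evidence that duplication came first. Treat your divergence date as roughly the oldest the inversion could be, unless it fits the interval and the breakpoints share intergenic sequence and truncated genes suggesting a joint origin.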